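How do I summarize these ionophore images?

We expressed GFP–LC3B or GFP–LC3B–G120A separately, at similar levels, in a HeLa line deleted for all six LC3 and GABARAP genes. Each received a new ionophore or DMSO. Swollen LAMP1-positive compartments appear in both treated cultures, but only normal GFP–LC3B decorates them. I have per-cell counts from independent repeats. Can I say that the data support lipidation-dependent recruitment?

Calculate ionophore minus DMSO puncta per cell for each reporter, then compare those increases across your repeats. A diffuse G120A signal can mislead when cells also make their own lipidated LC3, which may be recruited ahead of it. That situation calls for testing both reporters in ATG5 knockouts. Your line has no endogenous LC3 or GABARAP, so the mutant faces no such competitor, and it still fails to reach compartments that are plainly there. If the increase is confined to normal LC3B, go ahead with your statement.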